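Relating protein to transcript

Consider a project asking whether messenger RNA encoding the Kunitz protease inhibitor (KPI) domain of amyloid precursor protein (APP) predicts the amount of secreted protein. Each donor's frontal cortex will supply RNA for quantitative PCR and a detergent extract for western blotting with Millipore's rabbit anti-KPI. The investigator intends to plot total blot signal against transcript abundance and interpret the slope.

A slope is interpretable only when the protein on its axis is known. In human frontal cortex detergent extracts, this antibody detects two bands. The one near 120 kDa aligns with cleaved APP, while the one near 100 kDa is unidentified and need not be a product of the measured transcript.

Before fitting, run one or two extracts with anti-KPI and IBL antibodies against the cleavage products sAPPα and sAPPβ. Mouse anti-sAPPα can share the KPI lane in a second fluorescence channel, but rabbit anti-sAPPβ needs a separately probed lane. Use the upper band from each as the reference, since the lower bands represent APP695, which has no KPI domain.

Regress the aligned, loading-normalized KPI signal on transcript abundance. Measure the unmatched band separately, refit with it included, and present both fits if the interpretation changes.

The result does not describe secretion, because full-length APP can carry KPI and migrates close to the cleaved forms. Label the protein axis "pooled KPI-containing APP" and interpret the slope as a relationship with tissue abundance.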